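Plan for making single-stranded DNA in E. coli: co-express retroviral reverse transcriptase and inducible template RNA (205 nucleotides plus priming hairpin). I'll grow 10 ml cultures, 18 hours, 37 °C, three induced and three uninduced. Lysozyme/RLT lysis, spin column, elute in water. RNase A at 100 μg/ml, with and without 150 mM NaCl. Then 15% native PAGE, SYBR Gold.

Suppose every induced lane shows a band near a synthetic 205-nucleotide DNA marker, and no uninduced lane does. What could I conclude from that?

My first thought is that induction makes an RNA of about this size, and SYBR Gold stains RNA too. Could I simply be seeing the template? In 150 mM NaCl, RNase A largely spares duplex RNA and RNA paired with DNA, so that lane alone would be ambiguous. Without salt, though, 100 μg/ml RNase A attacks those forms as well, and elution in water keeps the salt low. A nearly full-length RNA would have to survive that harsh digestion in all three preparations. I find that unlikely, provided the cellular RNA has cleared.

Could it be host or plasmid DNA? Some may pass through the purification, but I would expect it near the wells or as a smear. Even if induction stressed the cells, breakage would hardly give a discrete band near the predicted size.

I am more cautious about exact length and strandedness, because native gel mobility depends on folding and on any remaining RNA primer. That limits how precisely I can describe the product, without giving me a better explanation for it.

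I would conclude that induction reproducibly yields an RNase-resistant nucleic acid of about the expected mobility, most likely the intended reverse-transcribed DNA. The no-salt lanes carry that conclusion, and any shift in the salted lanes would suggest that RNA was still paired with it. To go further, I would confirm its chemistry with DNase, its length on a denaturing gel, and its dependence on reverse transcriptase with an induced strain lacking the enzyme.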